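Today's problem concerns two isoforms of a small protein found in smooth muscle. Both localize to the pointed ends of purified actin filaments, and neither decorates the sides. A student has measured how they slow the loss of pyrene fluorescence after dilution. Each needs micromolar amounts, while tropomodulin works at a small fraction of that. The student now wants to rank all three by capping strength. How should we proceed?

We first need another experiment, because capping involves two jobs. A protein can stop subunits from joining at less than a hundredth of the concentration it needs to stop them from departing. Tropomodulin hides this distinction by doing both at around 0.1 to 0.2 µM. Either isoform could therefore come last against shrinkage and first against growth.

Step one is to measure growth. Combine each protein with 0.8 µM filamentous actin and 8 nM capping protein. After incubation, add 2 µM monomeric actin, 8% labeled, in polymerization buffer, and fit the earliest slope.

Step two deserves underlining. Cover low nanomolar through micromolar doses, with points on both sides of the midpoint. If you center the series where the dilution experiment responded, every tube may already be saturated.

Step three is a matched shrinkage series. Polymerize 10 µM actin, 20% labeled, with 0.1 µM capping protein. Incubate with each test protein, dilute below 0.6 µM actin, and fit one exponential.

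Step four is to divide every rate by its own assay's control and fit r = 1 − A·c/(K + c). Read r as relative rate, c as concentration, A as the inhibition plateau, and K as the midpoint. Tropomodulin gets both titrations too.

Step five covers controls. Tens of nanomolar protein cannot sequester much of 2 µM actin, but test monomer binding by sedimentation velocity anyway, and confirm by single-filament microscopy that barbed ends grow normally. Look for nucleation at high doses, since fresh barbed ends can conceal inhibition.

Finally, give two rankings. Growth yields apparent dissociation constants, pending direct binding measurements, and shrinkage yields half-maximal inhibitory concentrations. An isoform potent only in the first is a strong growth blocker that protects poorly against loss. We know this behavior from a single family in vitro, and its mechanism is unsettled, so let the titrations decide.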